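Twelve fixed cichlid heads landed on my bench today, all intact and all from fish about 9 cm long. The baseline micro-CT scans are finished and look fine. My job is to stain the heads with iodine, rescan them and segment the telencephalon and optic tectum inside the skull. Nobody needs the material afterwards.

My first task is to take out both lenses. If I simply immersed these heads, the lenses would load with iodine and harden the beam, and nearby brain could look falsely dark. I will nick each corneal margin, snip the ligament and muscle holding the lens, and ease it out, leaving the eye cup seated to protect the optic nerve. The skulls need no opening, because fresh stain gets in within days. I will try four days in 50 mL per head of stirred aqueous 1% iodine and 2% potassium iodide (w/v), renewed daily.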